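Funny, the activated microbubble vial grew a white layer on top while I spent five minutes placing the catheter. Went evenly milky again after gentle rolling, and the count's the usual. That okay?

Yes, that's normal. Microbubbles float, and five minutes is plenty for them to gather into a white layer. With an evenly milky suspension and your usual count, go ahead and use it.

Roll or gently invert the vial for about ten seconds just before each draw, then withdraw slowly through a wide needle, around 18 to 20 gauge. There's no need to reactivate it.

They'll also rise in the syringe and tubing, which can make the delivered dose uneven. Draw up at the last moment, keep rolling the syringe if you're delayed, and inject gently with a saline flush to follow.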